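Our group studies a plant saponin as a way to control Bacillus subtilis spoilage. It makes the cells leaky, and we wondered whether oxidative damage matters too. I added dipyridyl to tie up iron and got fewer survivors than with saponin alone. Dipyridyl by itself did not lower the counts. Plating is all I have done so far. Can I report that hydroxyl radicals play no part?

Best answer: That report would treat radicals as having been removed when they may have increased. A dose of dipyridyl that cells tolerate alone can amplify the radical signal, DNA damage and lethality of a membrane-active compound. Your extra killing indicates an interaction with the chelator and leaves the mechanism open. Evidence for this reversal is narrow, comes from E. coli and does not hold for every compound, so test it in your Bacillus.

Split at least three independent cultures into solvent and saponin arms, each with 0, 250 and 500 µM dipyridyl. Measure viable counts and hydroxyphenyl fluorescein signal by flow cytometry throughout, including dye-free samples. Express killing as log10(count without saponin / count with saponin) at each chelator level.

Look first at fluorescence in the combination. Unless it drops, the assay is inconclusive. Less signal with less killing suggests a radical contribution, while baseline signal with continued killing suggests radicals are unnecessary.

Then compare both readouts aerobically and anaerobically without chelator. B. subtilis needs suitable medium for anaerobic growth, such as one containing nitrate, so use it in both arms. Undiminished killing means reactive oxygen is not required.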